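How can a protein bound to chromatin end up in the soluble fraction? For the regulator YAP1, ordinary lysis and washing are enough. It holds on loosely and falls off, while the histone controls stay put. What you record is whatever binding outlasted your procedure.

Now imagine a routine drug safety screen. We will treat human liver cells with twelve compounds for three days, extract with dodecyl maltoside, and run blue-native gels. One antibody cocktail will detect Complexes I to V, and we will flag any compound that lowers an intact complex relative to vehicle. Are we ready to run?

Notice that we are asking five different assemblies to endure one procedure, and the survival of four says little about the fifth. Complexes I to IV are our histones. The F1 head of Complex V, ATP synthase, behaves like YAP1, because Coomassie itself can knock it off Fo. We would undercount intact enzyme, possibly unevenly, and could flag a harmless compound.

With YAP1 you crosslink first, but here you can remove the cause. Swapping extraction detergents won't do that. Keep blue gels for Complexes I to IV, and reserve some extract before adding Coomassie. Run that by high-resolution clear-native PAGE, with 0.05% deoxycholate and 0.02% dodecyl maltoside at the cathode, and score Complex V from its ATP5A blot.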